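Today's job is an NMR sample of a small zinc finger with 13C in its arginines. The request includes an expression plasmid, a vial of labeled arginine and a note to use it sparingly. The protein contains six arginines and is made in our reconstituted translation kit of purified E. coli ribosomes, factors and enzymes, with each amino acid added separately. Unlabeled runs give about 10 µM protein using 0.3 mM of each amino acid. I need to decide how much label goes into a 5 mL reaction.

My first thought is the trouble with living, non-auxotrophic E. coli. Those cells can dilute the label with their own arginine, so a consumption budget falls short and strong labeling generally takes 80–120 mg/L. Labs disagree on how widely that holds, and it needs checking in each culture system.

This reaction, however, contains purified components and no arginine biosynthesis pathway. The arginine I pipette is essentially all there is, so ordinary stoichiometry applies.

Six residues at 10 µM protein consume 60 µM arginine. The usual 0.3 mM is five times that, and I will keep it. For 5 mL I need 1.5 µmol, which is about 0.27 mg of the labeled free amino acid.

I will assemble the other nineteen amino acids, add the labeled arginine in place of the ordinary stock, and incubate and purify as usual. To confirm the substitution, I will compare the intact mass with that of unlabeled protein. The shift should be six times the added mass of one labeled arginine.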